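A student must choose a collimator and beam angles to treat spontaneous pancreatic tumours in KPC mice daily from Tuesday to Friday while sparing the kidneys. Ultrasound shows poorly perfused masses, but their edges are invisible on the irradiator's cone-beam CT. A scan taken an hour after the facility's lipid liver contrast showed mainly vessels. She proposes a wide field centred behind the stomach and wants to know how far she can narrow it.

Question 1. What should she do before choosing a field size?

Answer. She needs a visible target, and she has judged the contrast too early. The liver agent Fenestra LC gathers slowly in KPC tumours, even though they are fibrotic and show little early enhancement. By the following day, parts can rival the liver in brightness. She should check that this is the facility's product, inject the supplier's dose intravenously on Monday, and image 24 hours later. Reasonable settings are 1440 projections at 60 kV and 0.8 mA, adding about 6 cGy each time. Extra projections without contrast would not reveal the edges.

Question 2. How does she turn that image into a plan for the week?

Answer. She first finds liver and spleen, which should enhance strongly, and kidney, which should remain dull. She then identifies the unevenly bright mass, using its form and location to tell it from those organs. Her contour must enclose the dull patches as well as the bright ones, or the narrowed field could leave tumour untreated. She picks the smallest collimator covering that contour plus a margin for motion and setup, and angles the beams away from the kidneys. Each day she checks residual contrast before considering another injection. One dose can remain visible for at least six days, by then mostly at the border, so a dim centre still belongs in the target.

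Question 3. How can she verify the plan?

Answer. Delayed uptake rests on slender evidence and may not distinguish cancer from adjacent diseased pancreas. In a few pilot mice, she should match the CT location to ultrasound or dissection and image excised tumour with liver, spleen and kidney. To test targeting, she delivers 4 Gy and collects tumour, kidney and duodenum one hour later for γH2A.X staining. Tumour should stain and spared kidney should not. Neighbouring duodenum is often irradiated too.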